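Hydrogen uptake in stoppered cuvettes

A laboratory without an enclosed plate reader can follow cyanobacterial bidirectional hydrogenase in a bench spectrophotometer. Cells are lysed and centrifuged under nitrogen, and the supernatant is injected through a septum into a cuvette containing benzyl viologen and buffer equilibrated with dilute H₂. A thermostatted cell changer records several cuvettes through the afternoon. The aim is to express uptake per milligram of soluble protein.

A tight septum does not guarantee a lasting reaction. Raw supernatant may give only half the attainable rate and soon level off. Desalting raises the rate, probably by removing small inhibitors or leftover oxygen, and adding a thiol prolongs it.

Working without oxygen, pass 0.5 mL of supernatant through a 5 mL desalting column washed with 25 mL of anoxic buffer (50 mM phosphate, pH 6.8, 10% glycerol). Collect about 2.5 mL, determine its protein content, and adjust to 0.5 mg/mL and 2.5 mM fresh reduced glutathione.

Inject 0.1 mL into 1.0 mL of H₂-equilibrated buffer at 30°C, with viologen at 1 mM final. Follow 545 nm for 200 minutes, taking slopes over the opening half hour, the fastest half hour, and minutes 120–150. Multiply each blank-corrected slope per minute by 1.1 mL and divide by (2 × absorbance per mM × 0.05 mg) to obtain µmol H₂/min/mg. Determine absorbance per mM in the same cuvette using titanium(III) citrate.

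Confirm the gain in your apparatus by assaying one lysate raw, desalted, and desalted with glutathione.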